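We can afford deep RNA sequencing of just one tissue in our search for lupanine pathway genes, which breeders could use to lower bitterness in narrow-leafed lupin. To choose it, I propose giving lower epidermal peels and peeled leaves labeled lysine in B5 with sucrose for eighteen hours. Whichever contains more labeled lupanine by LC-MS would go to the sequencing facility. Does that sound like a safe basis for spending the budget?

Choose your tissue by labeling intact leaves and separating the layers afterward. Isolated lower epidermis is almost emptied of alkaloids by six hours in your proposed medium, at least in one bitter cultivar. Your screen could therefore steer the whole budget away from the cells expressing the genes you want.

Let leaves from four- to six-week-old plants draw 5 mM aqueous ¹³C₆,¹⁵N₂-L-lysine continuously through their petioles, with unlabeled lysine for controls. Peel replicates after 0, 6, 10, 18 and 24 hours, freezing each fraction straight away. The peel should pull ahead in labeled lupanine and percent labeling at around 10 hours. Check labeled lysine in both fractions to see whether delivery accounts for the gap.

Quickly imported lupanine could also give that pattern. Before paying, run quantitative PCR for known pathway genes on freshly frozen fractions, and image the 6- and 10-hour leaves by mass spectrometry.

The approach is effective for lupanine, although an advantage over peel feeding is unproven. Sequence the tissue that labeling, expression and imaging jointly support.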